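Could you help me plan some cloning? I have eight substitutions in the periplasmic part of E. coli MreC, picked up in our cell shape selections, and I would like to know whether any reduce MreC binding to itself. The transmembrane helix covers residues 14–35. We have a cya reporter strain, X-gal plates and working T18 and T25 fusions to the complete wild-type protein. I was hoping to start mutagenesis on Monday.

Start by making a new template, MreC residues 33–367, with T18 or T25 at its N-terminus and no signal peptide. This deliberately leaves the domain in the cytoplasm. With complete MreC, all eight mutants could look normal even if some bind weakly, possibly because anchoring concentrates the fusions or native partners connect them.

1. Establish that the wild-type 33–367 pair signals strongly relative to empty vectors.
2. Introduce every substitution into both plasmids.
3. Spot alongside wild type on 40 µg/mL X-gal and 100 µM IPTG, and grow overnight at 30°C.
4. Run full-length versions for comparison, but base your calls on 33–367.
5. Blot any pair that loses color to exclude degradation.
6. Because support for this design is qualitative and limited, verify affected and unaffected examples in full-length MreC. Use a single interface cysteine and bismaleimidoethane crosslinking in cells, then compare dimer bands with wild type.

Keep scoring cell shape separately. Weaker self-binding can accompany either activation or inactivation, so plate color will not tell you how a mutant functions.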